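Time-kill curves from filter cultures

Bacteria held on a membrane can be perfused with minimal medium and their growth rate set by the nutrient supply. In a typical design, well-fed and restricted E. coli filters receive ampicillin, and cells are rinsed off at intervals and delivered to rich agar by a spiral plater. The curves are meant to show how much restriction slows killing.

A quick reading would credit the whole gap between curves to protection. Yet plating itself can lose all but a few percent of the well-fed survivors, whose walls are damaged, while hardly affecting restricted cells.

Count each time point, including zero, by most probable number. Take washed cells through at least three tenfold dilution series in their drug-free perfusion medium, far enough to leave sterile wells. Once no additional wells show growth, consult the table and normalize to time zero. Losses may vary with strain, so accept spiral counts only after checking each feeding regime against liquid recovery.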